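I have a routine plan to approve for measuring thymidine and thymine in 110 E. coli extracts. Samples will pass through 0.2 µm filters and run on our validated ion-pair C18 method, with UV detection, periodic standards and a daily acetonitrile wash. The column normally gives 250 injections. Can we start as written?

Blockage by cell debris is the obvious worry, but the filters deal with that.

Repeated extracts can also leave dissolved material on a surface, spoiling the peaks of compounds that bind it. That is probably why ppGpp can split on these columns after only 30–50 injections: divalent metals collect and hold its phosphates. It is the reason for routine 50 mM EDTA washes at pH 8.0 in that assay.

This interaction needs phosphate groups, though. Thymine is a free base and thymidine a nucleoside, and neither has any. Metals could accumulate without having that grip on either analyte.

I'll approve the plan unchanged. We'll equilibrate, calibrate with both compounds, run the extracts with their scheduled standards, wash daily with acetonitrile, and replace the column by the usual criteria.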